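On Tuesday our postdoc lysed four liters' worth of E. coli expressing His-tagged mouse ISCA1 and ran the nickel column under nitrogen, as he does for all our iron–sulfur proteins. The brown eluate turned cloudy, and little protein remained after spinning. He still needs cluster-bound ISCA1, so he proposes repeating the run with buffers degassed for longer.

The telling detail is ISCA1 under nitrogen. Unlike ISCA2, it can precipitate anaerobically yet retain nearly full [2Fe–2S] loading in air, so further degassing may accomplish nothing. The evidence is thin and mixed, so he should check by purifying half a pellet each way, cold, in the same buffers.

If both give protein, spectra come first, because air can alter bound clusters. A mismatch favors nitrogen, while a match lets soluble, loaded yield decide. If only air delivers, he should confirm cluster type independently by whole-cell Mössbauer spectroscopy. Transfer assays still belong under nitrogen.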